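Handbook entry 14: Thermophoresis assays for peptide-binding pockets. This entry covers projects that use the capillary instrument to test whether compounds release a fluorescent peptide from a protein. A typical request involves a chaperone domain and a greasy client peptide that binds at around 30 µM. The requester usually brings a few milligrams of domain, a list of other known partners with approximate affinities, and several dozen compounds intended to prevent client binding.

Put the dye on the tightest soluble partner that shares the pocket, and keep the client peptide unlabeled.

1. Identify such partners from common key residues or pocket mutations that disrupt both interactions. A labeled weak client stays mostly free and may precipitate, whatever instrument reads it.
2. Retain fragment boundaries known to bind, because trimming can cost affinity.
3. Check the conjugate's solubility, since dye tolerance is hard to predict. Measure its Kd with a domain whose pocket is exposed.
4. Use protein at Kd plus half the tracer concentration. This binds half the tracer, whereas excess protein makes inhibitors look weaker.
5. Titrate unlabeled client to roughly twenty times its expected inhibition constant, if soluble. The signal must move sigmoidally toward that of free tracer, which validates the substitute and supplies your positive control.
6. Fit the full competitive equilibrium, because IC50 overstates the inhibition constant.
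7. Confirm hits against the client by pull-down, because the partners' contacts may differ.

Label the client itself if its conjugate is soluble and binds tightly, or if no competitor exists.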